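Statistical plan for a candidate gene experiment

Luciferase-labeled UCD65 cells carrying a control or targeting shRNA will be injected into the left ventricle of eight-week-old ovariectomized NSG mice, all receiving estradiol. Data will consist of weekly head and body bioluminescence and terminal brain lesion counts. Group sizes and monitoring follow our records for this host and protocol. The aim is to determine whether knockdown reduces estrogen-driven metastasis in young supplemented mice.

**Basis for planning.** Expectations drawn from young mice become misleading when they are extended to NSG females over a year old, in which UCD65 spreads to brain and body without added estradiol. Here every animal is young and supplemented, and the question concerns that same host. The standard model and our existing planning figures are therefore appropriate.

**Imaging analysis.** Head and body flux will be measured separately against tumor-free background and log-transformed. Each will be fitted with a mixed model containing construct, time and their interaction, with mouse as a random effect. The interaction will estimate the change in growth rate. Removals at humane endpoints will be reported by group.

**Histology.** A reader unaware of group will count lesions in six sagittal H&E sections from one hemisphere, cut at 20 μm and spaced by 300 μm. Totals per mouse will be compared by negative binomial regression.

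**Reporting.** We will proceed with the two planned groups and report the estimates, with confidence intervals, as effects on estrogen-driven metastasis in young supplemented mice.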